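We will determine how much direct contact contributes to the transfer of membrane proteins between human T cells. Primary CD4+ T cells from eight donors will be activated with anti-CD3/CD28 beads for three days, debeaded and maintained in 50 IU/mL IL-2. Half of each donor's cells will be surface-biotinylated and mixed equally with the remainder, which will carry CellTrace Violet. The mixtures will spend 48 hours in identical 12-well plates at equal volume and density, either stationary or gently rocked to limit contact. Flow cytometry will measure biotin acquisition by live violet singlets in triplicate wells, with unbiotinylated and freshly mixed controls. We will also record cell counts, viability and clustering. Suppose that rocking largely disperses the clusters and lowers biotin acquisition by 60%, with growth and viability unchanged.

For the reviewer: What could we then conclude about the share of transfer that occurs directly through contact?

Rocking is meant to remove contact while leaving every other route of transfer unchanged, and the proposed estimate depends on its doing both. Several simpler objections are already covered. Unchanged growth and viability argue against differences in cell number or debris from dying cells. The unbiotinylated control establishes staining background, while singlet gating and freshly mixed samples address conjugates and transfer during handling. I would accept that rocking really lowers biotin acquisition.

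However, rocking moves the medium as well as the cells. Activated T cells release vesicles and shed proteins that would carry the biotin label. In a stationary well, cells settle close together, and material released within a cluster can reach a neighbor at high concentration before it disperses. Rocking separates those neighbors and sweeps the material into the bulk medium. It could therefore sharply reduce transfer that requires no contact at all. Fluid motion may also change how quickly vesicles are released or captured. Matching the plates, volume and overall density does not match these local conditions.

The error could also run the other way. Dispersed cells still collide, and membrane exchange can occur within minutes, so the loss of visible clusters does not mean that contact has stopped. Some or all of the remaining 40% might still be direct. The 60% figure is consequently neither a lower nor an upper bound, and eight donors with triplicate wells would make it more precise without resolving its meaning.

The comparison also assumes that two days of rocking leave the cells in the same state. Would they? Once the beads are removed, adhesion and cytokine exchange within clusters may help sustain activation. Separated cells could become less activated despite the added IL-2, and activation influences adhesion, vesicle release and uptake alike. Some of the lost transfer might therefore reflect cells that are less able to exchange protein by any route. Equal counts and viability would not reveal that.

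The one addition I would request is to measure surface CD25 and ICAM-1 intensity on live singlets, before plating and at 48 hours, and calculate the rocked to stationary ratio for each donor. Labs differ on how agitation affects activation, so the authors need to establish this in their own system. Ratios consistently below one would mean that reduced activation is confounded with lost contact and stirring.

They should report a 60% reduction with rocking, alongside those marker results, and should not present it as the fraction transferred directly through contact.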